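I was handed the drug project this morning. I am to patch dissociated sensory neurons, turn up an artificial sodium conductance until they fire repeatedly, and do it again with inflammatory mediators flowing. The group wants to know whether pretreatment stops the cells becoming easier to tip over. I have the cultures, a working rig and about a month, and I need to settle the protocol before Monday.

The usual choice would be small cells, as likely nociceptors, but they need so little extra conductance that there is hardly any fall for a drug to prevent. Bigger neurons start further away and finish at about the same level, losing half or so of their requirement. So I will pick transient spikers above 30 µm and budget for some that never convert before the clamp goes unstable.

Can I reuse the baseline stimulus? No, because I want the threshold at whatever rheobase currently is. I will reset to −65 mV, find rheobase again at each conductance in each solution, and note the lowest conductance per picofarad that gives over three spikes.

Some cells may need nothing once the mediators arrive. Those are real zeros, and a log ratio would lose them. I will subtract during from before and compare groups with baseline accounted for.

This size pattern comes from limited work, so my first week goes on vehicle cells. I must also ask where the drug's target is expressed. If it is only in small neurons, I need many more of those, or a different readout.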